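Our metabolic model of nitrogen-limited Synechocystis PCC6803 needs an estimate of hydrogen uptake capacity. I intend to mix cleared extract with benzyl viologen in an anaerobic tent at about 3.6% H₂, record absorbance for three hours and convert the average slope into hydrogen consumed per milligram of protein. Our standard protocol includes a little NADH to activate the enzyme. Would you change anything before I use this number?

**Best answer:** Yes, check the preparation and drop the three-hour average. In untreated extract, net dye reduction ceases after roughly 30 minutes despite the tent, so such an average would mostly describe a plateau.

1. Desalt the extract into anoxic buffer. Budget for about fivefold dilution, and measure protein afterward.
2. Add reduced glutathione (GSH) to 2.5 mM. Desalting by itself speeds things up, but the reaction fades near 100 minutes. With both steps, it passes two hours and peaks at about twice the untreated rate. For unexposed extract, 2.5 mM cysteine or 1.25 mM DTT serves equally well. Avoid oxidized glutathione, which lowers the rate.
3. Keep air out. A few seconds takes away around 90% of the initial rate, and even with GSH, two anoxic hours bring you back to only a quarter to a half of the unexposed maximum. Reserve 10 mM GSH for rescuing exposed samples, and leave those out of a capacity estimate.
4. Assay at 30 °C with 1 mM benzyl viologen in 50 mM phosphate and 10% glycerol, pH 6.8.
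5. Test this against your NADH activation, because it hasn't been shown to be better. Split one extract into untreated, desalted, GSH-only and desalted-plus-GSH portions. Run them at equal protein for 200 minutes, beside your NADH version and a thiol-only blank.
6. Subtract matched hydrogen-free blanks, since NADH can drive dye reduction without hydrogen.

Convert the steepest corrected slope using two reduced dye molecules per H₂. The extract also reoxidizes the dye, and some of the improvement might come from suppressing that reaction, so enter the value as a net rate under these assay conditions.

If NADH does at least as well as the alternatives, keep it. Otherwise, use a single step if it equals the pair, and adopt both if the pair comes out ahead.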